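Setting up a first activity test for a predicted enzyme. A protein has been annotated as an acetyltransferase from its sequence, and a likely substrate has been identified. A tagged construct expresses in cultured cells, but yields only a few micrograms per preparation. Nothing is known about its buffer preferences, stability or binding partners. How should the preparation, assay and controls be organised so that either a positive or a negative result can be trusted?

Purify wild type, a predicted catalytic mutant and an empty-vector mock in parallel, washing gently to retain partners. Assay on the beads that day, matching amounts by blot. This is a precaution against a false negative, since a fragile enzyme may lose activity during elution or cold storage.

Start with 50 mM HEPES pH 7.5, 100 mM NaCl, 10% glycerol, substrate and 50 µM acetyl-CoA at 30°C, keeping the beads suspended and sampling over two hours. Detect product directly by mass spectrometry or radiolabel. Omit enzyme, substrate and acetyl-CoA in turn, because acetylation also occurs chemically, especially above pH 8.

Trust a positive that grows with time and enzyme, disappears in the mutant and repeats across preparations.

A negative needs a known acetyltransferase working alongside and spiked product being detectable. Then vary pH and salt, move the tag, and add back lysate with deacetylase inhibitors. Even then, conclude only that this substrate isn't modified under these conditions.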